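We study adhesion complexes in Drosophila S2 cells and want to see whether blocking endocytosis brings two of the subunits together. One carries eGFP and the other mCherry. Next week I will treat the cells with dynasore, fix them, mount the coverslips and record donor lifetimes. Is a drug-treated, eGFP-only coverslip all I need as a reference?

No. Dynasore itself emits green and red light, and can linger through fixation and washing to fill the mountant. That can shorten the apparent lifetime enough to resemble strong FRET. Your reference cannot cancel it, because the drug's contribution depends on each cell's brightness.

The severity in fly cells is uncertain, so first mount cell-free, untransfected and eGFP-only coverslips with drug or vehicle. Look for diffuse raw signal and shortened donor lifetimes. Cross-check acceptor anisotropy with polarised donor excitation, which should fall with real FRET. If drug light rivals your expected effect, deplete dynamin by RNAi instead.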